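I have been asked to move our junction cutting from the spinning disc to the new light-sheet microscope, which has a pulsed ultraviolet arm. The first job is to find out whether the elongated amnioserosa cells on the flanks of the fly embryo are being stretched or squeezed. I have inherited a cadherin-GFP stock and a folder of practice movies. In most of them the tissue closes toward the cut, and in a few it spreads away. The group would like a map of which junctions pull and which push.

Before I map anything, I need to know what else the beam hits. These cells are thin and overlapping, so nuclei often lie under junctions, whichever microscope I use. Nuclear hits are associated with outward movement, which would put false patches of tension on my map. Cadherin alone cannot reveal them, so the outward practice movies stay unexplained and possibly artefactual.

1. I will cross in histone-RFP, since a membrane label would not show nuclear damage directly.
2. I will measure how far damage extends in pilot cuts on this instrument and use that as my clearance.
3. Just before each shot, I will take a stack through the nuclei and choose a junction clear of all of them, including the neighbours'. This matters most.
4. I will image the nuclei afterwards, have hits scored blind to direction, and report those cuts separately.
5. I will run particle image velocimetry on 3 µm projections from one second before and five seconds after, starting with 3 µm interrogation and 6 µm search windows and dropping the smallest tenth of vectors.
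6. For vector v at p and a cut at c, I will compute cos θ = v·(c−p)/(|v||c−p|). Positive means inward. I will report speeds and the inward fraction per embryo.
7. I will confirm that uncut tissue barely moves and a known tensed tissue recoils over that interval.

The nuclear link is only a correlation, so I will also aim deliberately over and away from nuclei and tabulate direction against hits. Tension becomes a candidate only if spreading persists with nuclei spared.

Inward movement needs care too. Cut cells can lose their microtubules and yield to their neighbours, and five seconds does not exclude leakage or wound contraction. Before claiming compression, I will compare straight, curved and tricellular junctions and look for bulging in live cross sections.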